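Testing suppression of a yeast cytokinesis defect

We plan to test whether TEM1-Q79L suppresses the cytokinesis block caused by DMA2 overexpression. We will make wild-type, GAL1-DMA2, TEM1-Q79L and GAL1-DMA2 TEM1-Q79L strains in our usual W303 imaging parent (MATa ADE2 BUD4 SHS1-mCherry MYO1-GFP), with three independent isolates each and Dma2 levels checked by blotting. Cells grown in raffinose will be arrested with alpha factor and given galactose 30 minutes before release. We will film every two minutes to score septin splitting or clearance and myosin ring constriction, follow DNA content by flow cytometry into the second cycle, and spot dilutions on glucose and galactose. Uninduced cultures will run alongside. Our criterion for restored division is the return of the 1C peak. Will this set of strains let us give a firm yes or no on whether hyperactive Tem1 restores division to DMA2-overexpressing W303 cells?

Your four genotypes are the right comparison for suppression within one background. Independent isolates guard against stray mutations, the blots should expose apparent rescue through reduced Dma2, and uninduced cultures cover defects unrelated to overexpression. The 1C peak requires cell separation as well as cytokinesis, so it could miss a partial rescue, but your movies should show whether the rings constricted in cells that stayed joined.

The difficulty is the BUD4 in your parent's genotype. Standard W303 carries a frameshifted bud4 allele, so your imaging strain, as written, has had that function restored. This is convenient for filming because Bud4 stabilises the split septin rings. Without it, septins tend to disperse from the neck at mitotic exit instead of persisting as a neat double ring.

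For many experiments that difference would be incidental, but here it acts on the very step you are testing. Excess Dma2 is expected to keep the septin collar in place, which obstructs myosin ring constriction. Hyperactive Tem1 would have to drive enough septin remodelling to lift that obstruction. It might manage this with the less stable septins of a bud4 cell and fail when Bud4 holds them together. Alternatively, orderly splitting supported by Bud4 might make rescue easier. I would not bet heavily on the direction, but dependence on BUD4 is a credible risk.

None of your controls can reveal it, because every isolate inherits the same allele. Scoring clearance as well as splitting lets you recognise either outcome, but does not show what would happen in the other background. You could get perfectly consistent movies, flow profiles and spots, and still reach an answer that does not hold in ordinary W303.

So I am fairly sure this set can answer the question for your BUD4 derivative, but it cannot give a firm yes or no for W303 generally. Build the same four genotypes with the native bud4 allele as well, keeping the same fluorescent tags, and confirm the locus by sequencing in both parents. Run the two sets together, judging each double mutant against its own GAL1-DMA2 strain. If they agree, you have your answer, and if they differ, report suppression as dependent on Bud4 status.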